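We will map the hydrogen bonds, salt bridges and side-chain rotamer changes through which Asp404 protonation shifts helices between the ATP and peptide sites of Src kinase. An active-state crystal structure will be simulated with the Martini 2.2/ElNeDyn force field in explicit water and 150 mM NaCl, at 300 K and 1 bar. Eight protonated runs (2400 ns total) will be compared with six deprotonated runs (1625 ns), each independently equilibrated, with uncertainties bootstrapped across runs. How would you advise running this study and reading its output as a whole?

I'll start with what the force field does to Src besides making it cheap to simulate. Martini 2.2 merges roughly four heavy atoms into each bead. It has no explicit hydrogen-bond donors or directional hydrogen bonds, and too few side-chain beads to define ordinary rotamers. Asp404 has a single side-chain bead, so protonation just changes its charge and type. Salt bridges survive only as coarse contacts, with crudely screened electrostatics. Most of the intended observables are therefore absent from the model.

Then there is ElNeDyn, which preserves the fold by tying nearby backbone beads together with springs set to the crystal geometry, typically within about 0.9 nm. Those springs also join neighbouring helices and resist the very shifts being sought. Small fluctuations remain, but rearrangements will be strongly suppressed in both states. Bootstrapping could give tight intervals around that artefact, and backmapping would only add atomic detail that was never simulated.

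I would therefore switch to an all-atom force field, such as CHARMM36m or Amber ff19SB with its matching water, without an elastic network. I'd keep the independent runs and match ATP, magnesium and phosphorylation between states, then compare hydrogen-bond and salt-bridge occupancies, side-chain dihedrals and helix positions. Runs of roughly 300 ns may capture local switching, but slower helix movements may need microseconds or enhanced sampling. Any existing Martini output describes only coarse contacts and fluctuations around the restrained active structure. It cannot establish the proposed mechanism, and an absence of helix movement would not count against it.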